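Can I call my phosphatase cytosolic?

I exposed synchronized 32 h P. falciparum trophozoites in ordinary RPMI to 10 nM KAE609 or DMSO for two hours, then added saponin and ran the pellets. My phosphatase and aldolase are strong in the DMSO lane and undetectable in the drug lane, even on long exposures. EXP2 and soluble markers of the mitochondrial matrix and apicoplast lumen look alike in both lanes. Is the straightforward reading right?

Best answer: Yes, your blot supports a cytosolic location.

The dose becomes a concern when a target stays in the pellet and someone wants to call that remainder organellar. Cytosolic proteins pass through the saponin-treated plasma membrane with different ease, so one can linger after aldolase has gone. In that situation you would compare vehicle, 100 nM and 1 µM KAE609 and interpret the highest dose.

Your phosphatase, however, is itself undetectable after treatment. There is no remainder to misassign, and too little drug could not have produced a false disappearance. The dose you used was evidently sufficient for this protein, so you have no reason to raise it.

Your controls cover the other explanations. The strong DMSO band shows that loss depends on the drug, steady EXP2 shows that you recovered the parasites, and the retained luminal markers show that those two organelles kept their contents.

Quantify as usual by dividing phosphatase/EXP2 in the drug lane by the same ratio in the DMSO lane. Report the protein as cytosolic in trophozoites, with no retained pool above your detection limit.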